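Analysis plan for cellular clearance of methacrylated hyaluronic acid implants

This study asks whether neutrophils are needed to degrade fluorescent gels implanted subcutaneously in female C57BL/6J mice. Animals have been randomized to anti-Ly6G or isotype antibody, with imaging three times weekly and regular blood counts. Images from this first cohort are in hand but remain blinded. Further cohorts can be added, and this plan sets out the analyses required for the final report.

The conclusion will rest chiefly on oxidase loss and on recovery after ablation. The antibody comparison cannot establish dispensability, because a small number of continually recruited neutrophils may maintain almost normal degradation.

1. Each implant's fluorescence will be divided by its day 1 value. We will report time to 50% signal and initial plateau duration. Implants that never reach 50% will be censored at their last image.

2. Satellite animals will provide explants on day 1 and near the control half-life. Cytometry will include intracellular Ly6G and macrophage markers. Residual fractions will equal depleted counts divided by control counts. No fraction will be dismissed as too small to matter.

3. The primary mechanistic comparison will be between gp91phox-deficient females and wild-type females of the same background. Imaging will continue well beyond control clearance to distinguish a brief delay from near arrest.

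4. A further cohort will receive irradiation and stem cell transplantation before implantation. Explants taken during the plateau and at the onset of decline will show whether degradation begins with neutrophil arrival. Scheduling will allow for a plateau of roughly three weeks.

5. Oxidized alginate will be followed in irradiated and healthy mice. Its hydrolytic loss should be similar in both, and a difference will weaken our interpretation of step 4.

If only an unchanged antibody comparison is available, we will state that depleting circulating neutrophils did not appreciably alter degradation and that their role remains undetermined. We will make no claim of compensation. If oxidase deficiency blocks degradation and breakdown resumes with returning neutrophils, we will report support for a key role of functional neutrophils, even if the antibody had no effect.

Prior evidence is limited, and our conclusions will apply only to this material and site. These interventions cannot exclude macrophages. Any claim of specificity will await neutrophil-restricted deletion or rescue with normal neutrophils.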